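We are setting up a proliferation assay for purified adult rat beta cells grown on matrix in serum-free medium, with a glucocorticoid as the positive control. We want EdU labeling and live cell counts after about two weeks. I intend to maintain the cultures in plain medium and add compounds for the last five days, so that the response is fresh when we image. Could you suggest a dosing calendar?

These cells can lose their proliferative response to glucocorticoids by day 6 while remaining alive, whereas early, sustained exposure keeps drawing cells into division for two weeks. Dosing only at the end could therefore make an active control look inactive.

Count baseline cells and begin vehicle or 0.1–1 µM methylprednisolone on day 1, certainly by day 3. Replace medium and compound every three days, add EdU on days 11–14, and count parallel wells on day 14. The exact cutoff is uncertain, so validate any later start against day 1 before trusting a negative.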